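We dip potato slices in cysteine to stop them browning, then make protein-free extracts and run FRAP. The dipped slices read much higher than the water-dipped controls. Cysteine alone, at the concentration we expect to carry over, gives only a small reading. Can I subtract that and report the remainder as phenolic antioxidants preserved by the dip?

Best answer: No, because most of cysteine's effect appears only when phenols are present. A twofold molar excess of thiol can double a FRAP reading, and with caffeic acid it can approach five times the sum of the separate readings. Budgeting one or two recycled electrons per cysteine tends to underestimate this bias.

Reassay both groups, adding mercury(II) acetate ahead of the reagent at about 2.5 moles per mole of thiol. Since your carryover is only estimated, vary the dose and use the plateau where solutions stay clear. Incomplete masking below one equivalent and cloudiness above 2.5 both inflate the result. Mercury is highly toxic, so collect everything as hazardous waste.

The dose is based on pure compounds, so validate it. The blank should not move, and masked standard mixtures and cysteine-spiked extracts should match their cysteine-free counterparts within about 10%. Credit the dip only with the difference that survives masking.

If you want a total that includes cysteine, switch to CUPRAC, where the contributions are nearly additive.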